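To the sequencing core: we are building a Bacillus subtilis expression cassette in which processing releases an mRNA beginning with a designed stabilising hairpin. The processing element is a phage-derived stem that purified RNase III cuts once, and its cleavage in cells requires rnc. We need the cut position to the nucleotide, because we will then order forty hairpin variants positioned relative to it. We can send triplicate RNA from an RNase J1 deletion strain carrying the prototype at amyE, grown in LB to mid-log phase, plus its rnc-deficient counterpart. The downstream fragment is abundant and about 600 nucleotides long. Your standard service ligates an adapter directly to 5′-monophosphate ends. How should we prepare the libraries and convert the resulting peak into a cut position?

RNase III leaves a 5′ monophosphate on the downstream product, so your fragment already has the chemistry our adapter needs. Primary transcripts carry triphosphates and should largely be excluded. We would therefore avoid pyrophosphatase and kinase treatments, which would only admit irrelevant ends.

The main way to get a sharp but wrong position is trimming after cleavage. RNase J1 is the obvious culprit, and you have deleted it. RNase J2 remains, but its exonuclease activity is weak, and the hairpin should offer further protection. Another endonuclease could cut nearby, although a single cut by purified enzyme and the dependence on rnc make that an unlikely source of the dominant end.

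The fragment's length is no obstacle provided we ligate before any fragmentation, because the adapter then records the original end. Its abundance means depth should be easy to obtain. The hairpin concerns me more, since a paired 5′ end can ligate poorly and let a minor, more accessible species look dominant. That would distort peak heights without moving the true junction, but it matters when forty designs depend on choosing the right peak.

For the analysis, we would remove the adapter exactly, align to your actual cassette sequence without soft clipping, and count only the first RNA base of each read. The relevant peak should lie in the processing stem, recur in all three replicates and disappear without rnc. If that base is position N, cleavage lies between N−1 and N, and N is the first nucleotide of your released mRNA. No offset for the usual two-nucleotide overhang is needed.

Send both strains in triplicate for our standard direct ligation, followed by fragmentation and sequencing from the adapter side. Before ordering variants, confirm the position with one primer extension beside a sequencing ladder, which does not depend on ligation. I am fairly confident that the two methods will agree on a single dominant nucleotide.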